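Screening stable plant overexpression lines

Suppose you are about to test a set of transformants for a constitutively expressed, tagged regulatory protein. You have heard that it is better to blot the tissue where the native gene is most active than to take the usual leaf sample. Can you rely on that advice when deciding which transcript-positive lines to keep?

Leaf blots alone can cost you good lines. Wheat expressing HA-tagged PLATZ1 gives no band in expanded seedling leaves, owing partly to the proteasome, yet gives one in young stems and in apices with their nodes. For another protein, native expression suggests where to look without guaranteeing a band.

1. Test the advice on one transcript-positive line. Blot equal total protein from expanded leaves and the tissue of peak native expression, so that you learn which works before harvesting everything.

2. Include matching nontransgenic tissues and a positive control. These expose cross-reacting bands and failed detection.

3. If leaves are blank, incubate that line's leaf protoplasts with 50 µM MG132 or DMSO alone, extracting at zero, two and four hours. A band appearing only with the inhibitor indicates that the cells make the protein and the proteasome holds it down.

4. Retain lines with high transcript until both checks are finished, since they may already produce what you need.

5. Begin the full screen at one stage in a tissue that gave a clean band, choosing leaves if they qualified.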